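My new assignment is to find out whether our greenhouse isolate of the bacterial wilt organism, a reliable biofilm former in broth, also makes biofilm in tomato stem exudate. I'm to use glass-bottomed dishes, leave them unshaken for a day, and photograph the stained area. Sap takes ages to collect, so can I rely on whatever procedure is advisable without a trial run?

I can rely on the reasoning now. *Ralstonia* can make mere microcolonies in sap on bare glass, so sparse dishes won't justify a negative. I also need no pilot to justify cell-free blanks, since background dye would count as coverage.

The recipe for coating glass with carboxymethyl cellulose–dopamine works too. I'd dissolve the conjugate at 20 mg/mL in water, add 20 µL of 1 M NaOH per mL, coat overnight at 37°C, give three water rinses, and confirm a lower contact angle. Including making the conjugate, that costs about a week.

What I can't assume is our isolate's response. The gain of around sixfold in tomato sap belongs to one strain, so mine needs a direct comparison.

My first sap will therefore go into bare dishes beside broth, with growth measured. If biofilm is plentiful, I'll skip coating. If it's scant, I'll run coated and bare dishes in sap, each with its own blank. I'll commit the remaining sap to coated dishes if corrected coverage improves, and otherwise turn to nutrients, time and flow.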